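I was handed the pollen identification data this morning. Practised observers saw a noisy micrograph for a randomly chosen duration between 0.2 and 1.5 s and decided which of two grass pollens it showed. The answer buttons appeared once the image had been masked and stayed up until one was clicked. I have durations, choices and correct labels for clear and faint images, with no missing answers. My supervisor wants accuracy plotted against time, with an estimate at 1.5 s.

A rushed analysis could mistake 1.5 s for a response deadline and bend the curve down to chance. That shape belongs to tasks where people choose when to answer within a window they have learned. There, even without penalties, they may accept thinner and thinner evidence, so they rarely time out and their final answers approach guessing, however easy the image. Reports of that are mixed, and I would check omissions and endpoint accuracy before believing it of any dataset.

But my buttons waited indefinitely. The time axis is viewing duration, assigned by the computer, and nobody had to beat a clock. The longest trials simply offered the most information, and the complete set of answers follows from the design.

So I'll fit an ordinary psychometric function for each observer and image quality, rising from 50% towards a freely estimated ceiling. I'll read off the values at 1.5 s and give confidence intervals across observers. I expect clear images to stay ahead of faint ones. Before sending the figure, I'll overlay the raw proportions to check the fit.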